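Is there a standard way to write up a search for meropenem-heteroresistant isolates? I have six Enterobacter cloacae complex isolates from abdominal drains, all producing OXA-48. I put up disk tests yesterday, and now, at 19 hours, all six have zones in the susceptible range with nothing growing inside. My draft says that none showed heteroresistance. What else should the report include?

It needs a second reading before it can say that. In OXA-48-like producers, surviving cells may take until about 40 hours to form visible colonies, however reassuring the overnight diameter looks. For now, all six are undetermined. If you ran a susceptible control, continue your current plates from step 2. Otherwise, start afresh.

1. Prepare lawns of the isolates and a susceptible control on Mueller–Hinton agar. Apply a 10 µg meropenem disk and, if you can, another with 10 µg meropenem plus 5 µg avibactam. Incubate at 37 °C.
2. At 18–20 hours, take diameters, colony counts and photographs. Susceptibility categories come from these diameters alone.
3. Put all the plates back until they have had 40 hours altogether. This is the step that matters most. Then examine each beside its photograph, because there may be only a few new colonies.
4. Examine the control. If its zone remains clear, fading drug is unlikely to be the whole explanation for late growth. If it does not, redo the run.
5. Examine the combination zone for colonies, since its width may barely differ. Growth inside only the plain meropenem zone points to an avibactam-sensitive enzyme. This check does not work for metallo-beta-lactamases.
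6. Call an isolate positive if discrete colonies of the same species appear within the meropenem zone at either reading. Call it screen-negative if the zone is clear at 40 hours. An isolate without any zone is simply resistant.
7. Report the incubation time, when colonies first appeared and, separately, carbapenemase status.

Word your conclusions cautiously. Cells rarer than about one in 100,000 can be missed, so a clear zone neither rules out heteroresistance nor predicts successful treatment. Support for the 40-hour endpoint is limited, and local enzymatic destruction of meropenem may contribute to late colonies. To check, compare their minimum inhibitory concentrations with the parent's and perform population analysis profiling. Do so promptly, as resistance can fade on drug-free medium.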